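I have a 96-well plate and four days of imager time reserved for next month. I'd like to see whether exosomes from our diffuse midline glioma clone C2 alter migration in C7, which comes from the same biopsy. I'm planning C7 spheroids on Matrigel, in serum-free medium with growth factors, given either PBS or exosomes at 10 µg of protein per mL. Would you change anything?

Yes, run that pair twice on the same plate, once in DMSO and once in 10 µM GW4869, after verifying that this dose reduces C7's vesicle release without toxicity. Sibling exosomes partly reverse the slowing caused by this inhibitor, although they make no detectable difference to untreated migration, so your layout could miss their activity.

Keep the drug on, redose every one to two days, and normalise daily migrated areas to starting size. If exosomes clearly improve on GW4869 alone, even partially, count them as active in inhibited C7 cells.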